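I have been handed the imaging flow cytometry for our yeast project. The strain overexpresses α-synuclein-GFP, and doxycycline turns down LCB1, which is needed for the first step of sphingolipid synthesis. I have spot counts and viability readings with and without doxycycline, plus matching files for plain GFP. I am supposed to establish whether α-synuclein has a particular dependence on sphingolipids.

What else would form spots here? When sphingolipid synthesis falters, even harmless GFP with a plasma membrane anchor collects in puncta and can turn toxic. Plain GFP bypasses membrane trafficking, so it cannot warn me of that. I need GFP ending in the last nine residues of Ras2, with the same vector and promoter and at similar abundance, run with and without doxycycline. I will compare spots and viability separately. If it tracks α-synuclein, I will report general mishandling of membrane-targeted proteins. Only a response beyond that control's might be specific.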